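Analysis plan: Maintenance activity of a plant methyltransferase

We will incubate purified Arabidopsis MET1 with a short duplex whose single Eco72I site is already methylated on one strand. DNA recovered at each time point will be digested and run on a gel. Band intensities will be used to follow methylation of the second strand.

Eco72I cuts hemimethylated DNA only partly, so even unreacted substrate will leave an intact band. About half should survive 1.8 units per pmol for 16 hours at 37 °C, with either strand methylated. Because that figure is weakly established, every run will measure the starting substrate's cut fraction, h. Controls must show complete cleavage of unmethylated DNA and resistance of fully methylated DNA. We will estimate conversion as 1 − C/h, where C is the sample's cut fraction. Counting all surviving DNA as product would suggest roughly 50% conversion before any reaction.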